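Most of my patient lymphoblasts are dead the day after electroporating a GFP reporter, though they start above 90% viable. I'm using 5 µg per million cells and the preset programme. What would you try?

I'd cut the DNA first, to 1 to 2 µg per million cells. Plasmid itself is toxic to lymphoblasts, particularly with endotoxin present, so use an endotoxin-free prep concentrated enough to stay under a tenth of the reaction volume.

In one run, compare buffer without a pulse, a pulse without DNA, and 0.5, 1 and 2 µg. If only the DNA samples die, it's the dose or prep. If the pulse alone kills, try gentler programmes or lower the voltage in 10% steps. If unpulsed cells die, look at the buffer and handling. Choose by the number of live GFP-positive cells at 24 hours, and include a healthy donor line if you can, as the patient cells may be unusually fragile.

Split the cells the day before so they're in log phase, spin at about 100 g for ten minutes, and keep their time in buffer under 15 minutes. Straight after pulsing, add warm, antibiotic-free medium with 15 to 20% serum, let them rest for ten minutes, then transfer gently at 0.5 to 1 million per ml. They recover badly when sparse.

If even low doses kill them, mRNA is much gentler for simple expression, while lentivirus is the better fallback for a promoter reporter.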